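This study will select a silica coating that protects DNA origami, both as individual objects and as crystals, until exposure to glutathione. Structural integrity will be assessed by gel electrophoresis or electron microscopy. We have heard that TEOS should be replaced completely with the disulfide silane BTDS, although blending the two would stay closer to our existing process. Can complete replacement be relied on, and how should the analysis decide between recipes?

**Expectations.** Feed composition will not count as evidence of degradability. On origami crystals, a coating made with five moles of BTDS per mole of TEOS does not dissolve in glutathione. Faster reaction of TEOS may leave most of it without disulfides, though it could also be that BTDS enters freely and permanent TEOS links hold everything together.

Complete replacement, with the TMAPS primer retained, protects individual octahedra and their crystals until glutathione disrupts the coating. For other shapes it is a reasonable starting point. Laboratories have had mixed outcomes with blends, so each candidate will be assessed on our structures.

**Procedure.**

1. For individual origami, we will combine 50 µL at 50 nM with TMAPS at sixfold molar excess over nucleobases, add undiluted BTDS at 125-fold excess, and rotate for four days. A few hours does not give protection.
2. For crystals, we will shake 40 µL (30 nM monomers) with 0.75 µL of TMAPS, diluted 1:9 in methanol, for 30 minutes at 4°C. We will add 1.86 µL of undiluted BTDS, warm stepwise to 21°C and continue shaking to a total of 24 hours.
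3. We will prepare each blend at the corresponding dose and duration.
4. We will split every preparation and incubate for three hours with or without fresh 10 mM glutathione.
5. We will wash all samples, hold them for three hours in magnesium-free Tris-acetate-EDTA, and examine them alongside bare origami.

**Interpretation.** We will score structural survival, since considerable silica can persist after successful disruption. Loss of structure in both arms means inadequate protection, while survival in both means failure to open. Any intracellular application will need its own confirmation.

**Decision.** A recipe passes when only its glutathione-treated structures disintegrate. We will advance BTDS alone if it meets that criterion and discard every blend that misses it.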